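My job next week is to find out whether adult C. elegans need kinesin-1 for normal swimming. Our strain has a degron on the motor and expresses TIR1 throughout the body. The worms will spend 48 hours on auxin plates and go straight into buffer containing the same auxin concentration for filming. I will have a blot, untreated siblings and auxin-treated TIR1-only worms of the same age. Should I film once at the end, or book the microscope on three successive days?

I should film once, at the end. Extra days matter when auxin is withdrawn and the motor returns slowly, since swimming can look intact at removal and fail during washout. My worms stay on auxin right through filming, and I am making no claim about recovery. Swimming failure lags protein loss by hours, which two days of exposure comfortably allows for. A single endpoint after long, continuous treatment is enough to show a requirement. If the blot confirms depletion and the worms swim worse than both controls, I will conclude that normal swimming needs kinesin-1.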